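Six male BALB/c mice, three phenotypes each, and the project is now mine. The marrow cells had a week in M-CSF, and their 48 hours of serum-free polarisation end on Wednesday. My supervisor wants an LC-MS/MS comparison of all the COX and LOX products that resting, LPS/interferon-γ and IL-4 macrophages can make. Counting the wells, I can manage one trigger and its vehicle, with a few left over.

If I simply reached for A23187, I could report pathways as silent when I had barely stimulated them. Fifteen minutes at 2.5 µM can be a feeble trigger for these cells. I expect substantially more COX and 5-, 12- and 15-LOX products from sterile-filtered Staphylococcus aureus-conditioned medium, so I'll borrow some and use 1% v/v for 3 hours at 37 °C in PBS with 1 mM calcium chloride. Not every lab finds this, so my spare wells go first, to check survival and induction over 1% uninoculated broth.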